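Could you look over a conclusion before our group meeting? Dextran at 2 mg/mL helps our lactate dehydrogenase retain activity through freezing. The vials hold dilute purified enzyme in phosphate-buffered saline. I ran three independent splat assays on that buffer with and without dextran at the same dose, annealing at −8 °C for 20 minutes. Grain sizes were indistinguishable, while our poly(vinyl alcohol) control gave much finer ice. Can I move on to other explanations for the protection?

Yes, accept the comparison you have and turn to other mechanisms. A negative result in buffer can mislead when the real sample is a cell suspension, because cells may bring out inhibition that the additive lacks alone. That situation calls for testing cells with and without the additive. Your vials contain purified enzyme, so there are no cells to account for, and the ordinary assay is appropriate.

1. Finish the usual analysis. Average the ten largest grains in each field, then obtain one value per independent replicate.
2. Divide the dextran mean by the buffer mean and give a confidence interval, so readers can see how much inhibition your data exclude. Show the positive control beside it.
3. State that dextran at 2 mg/mL produced no detectable inhibition under these conditions, making this an unlikely explanation for the retained activity.
4. Examine the protein next. Size-exclusion chromatography before and after freezing, with and without dextran, can show whether the additive limits aggregation or loss of the intact enzyme. Measure activity in those same samples.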